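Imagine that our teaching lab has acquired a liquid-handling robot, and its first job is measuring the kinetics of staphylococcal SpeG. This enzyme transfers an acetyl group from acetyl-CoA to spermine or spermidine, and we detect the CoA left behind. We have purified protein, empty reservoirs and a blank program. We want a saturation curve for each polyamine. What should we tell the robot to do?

Tell it to keep the enzyme in polyamine at every transfer and to start reactions with acetyl-CoA. You might expect to dispense enzyme last from a reservoir of plain buffer. But polyamine also binds an allosteric site on SpeG, apparently priming it. Skip that exposure and efficiency can look about a thousand times too low, with a sigmoidal spermine curve.

Your buffer is 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Leave out albumin, since it can be acetylated. Store tag-cleaved, reductant-free enzyme at −80°C, at 100 µg/mL with 4 mM test polyamine. Load a 40× stock containing 0.4 mM polyamine, aiming for final monomer concentrations of 1 nM for spermine or 2.5 nM for spermidine.

The robot dilutes this twentyfold into double-strength polyamine solutions, reaching 1.5 mM final. Remember that carryover adds about 10 µM. It dispenses 50 µL per well and pauses. For how long? That isn't established, so extend the pause until rates hold steady.

Next it adds 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Allow at most five minutes at 22°C, cutting time or enzyme to consume only about 10% of the substrate. It stops with 100 µL of 6 M guanidine-HCl and develops with 100 µL of 0.4 mM DTNB plus 1 mM EDTA, both in 100 mM Tris pH 8.0. Read at 412 nm against matched enzyme-free blanks and thiol standards.

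Fit rate against concentration with v = Vmax·Sⁿ/(Kⁿ + Sⁿ), then again with n fixed at 1. Expect half-saturation at tens of micromolar, with spermine hyperbolic and spermidine still cooperative. If K is millimolar, check your handling.

Finally, program otherwise identical unprimed wells and report the addition order. The mechanism remains unproven, and priming may account for only part of the difference.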